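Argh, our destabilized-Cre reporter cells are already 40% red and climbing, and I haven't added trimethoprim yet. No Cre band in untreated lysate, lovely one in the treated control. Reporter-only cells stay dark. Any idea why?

This is almost certainly leaky Cre activity. The degron shortens Cre's life, but a few molecules, far below western detection, can recombine the reporter. Each event is permanent and inherited, so red cells accumulate. Your dark reporter-only cells show that it depends on Cre.

1. Most likely, expression is too high for degradation to keep up. Rebuild with a weaker promoter and a single copy (MOI below 0.3 if lentiviral), then screen a dozen or more clones with and without trimethoprim.
2. A subset of cells may have high copy number or a damaged degron. Sort the dark cells and follow them untreated for a week by flow. If they stay dark, clone from them. If red returns at a similar rate, the leak is general and you should rebuild.
3. Trimethoprim carryover is less likely, given the blank lane, but fresh medium and separate bottles will exclude it.

Check that any quiet clone still responds to 1 to 10 µM trimethoprim for 24 to 48 hours, because sorting dark cells also enriches for silenced Cre or reporter. Freeze good clones immediately, keep passages short, and always run a time-matched untreated control.

If low expression still leaks, add a second layer of control, such as doxycycline-inducible transcription. If you only need one pulse of recombination, deliver Cre mRNA or TAT-Cre protein to the reporter-only cells.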